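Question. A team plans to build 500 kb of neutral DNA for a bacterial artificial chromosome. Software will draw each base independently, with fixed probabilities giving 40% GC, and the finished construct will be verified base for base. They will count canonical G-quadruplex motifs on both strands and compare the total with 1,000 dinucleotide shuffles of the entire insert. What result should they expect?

Model answer. Synthesis errors in guanine runs might alter the count, but full verification deals with that.

Pooling a whole sequence raises a subtler issue, since a score can reflect how much especially productive material a sample contains. Proteasome digests of short peptides, for example, give inflated spliced shares, probably because ends are favoured sources of splicing fragments. Natural low-GC genomes often hold G-rich patches a kilobase or more long. Global shuffling destroys these and understates the expected count, making 1-kb windows necessary.

That bias needs the original to be patchier than its shuffles. With independent draws at fixed probabilities, the insert has only chance fluctuations, and the shuffles have those equally. The team should use the planned test and expect a count within the shuffled distribution, with significance arising no more often than the chosen false-positive rate.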